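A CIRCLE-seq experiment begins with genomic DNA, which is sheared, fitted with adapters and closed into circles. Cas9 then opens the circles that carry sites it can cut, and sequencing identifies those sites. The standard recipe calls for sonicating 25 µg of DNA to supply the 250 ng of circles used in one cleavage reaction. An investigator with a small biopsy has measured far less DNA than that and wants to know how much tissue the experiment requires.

Let M be the input mass and p the probability that a fragment end receives an adapter. Only fragments capped at both ends survive exonuclease treatment, so, if ends behave independently, the surviving fraction is p². Let q be the fraction retained through all other steps. The circle mass is then C = Mp²q, and recovery is r = C/M = p²q.

For n reactions, counting controls, the required input is 250n/r nanograms.

Simply scaling the recipe fixes r at 1%. Yet p depends on the condition of the ends, and fragmentation creates those ends. Tripling p would cut the required input ninefold at an identical fragment length.

This suggests changing the fragmentation before enlarging the sample. Enzymatic fragmentation can give recoveries of several percent, although the supporting evidence is sparse and end damage from sonication remains an untested explanation.

Therefore, measure r directly. Digest 3.5–4 µg of EDTA-free DNA enzymatically to about 300 bp, complete the circle preparation, and calculate C/M. More tissue is warranted only when 250n/r still exceeds the DNA available.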